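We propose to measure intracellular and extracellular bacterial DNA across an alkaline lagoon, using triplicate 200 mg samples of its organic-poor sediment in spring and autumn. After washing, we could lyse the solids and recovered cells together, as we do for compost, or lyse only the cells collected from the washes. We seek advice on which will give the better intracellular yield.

Review: The options differ in whether the target's surroundings accompany it through extraction. Discarding those surroundings has a visible price, since some target goes with them. Keeping them has a hidden one if they trap the product or interfere with its release. Those mechanisms are only suggested, and the balance can reverse between materials.

Your compost experience therefore says little about the lagoon. Should its grains cost more DNA than their attached cells supply, the first option would understate the intracellular pool and exaggerate the extracellular share.

I would start with the second. In sediment of this kind, lysing solids with the cells can push recovery below 1% at a normal load. Remove solids at 500×g for 10 minutes after each of three phosphate washes, collect cells at 10,000×g for 30 minutes, and bead-beat that pellet.

Make the choice provisional, as the evidence is slim and laboratories disagree. Budget for replicates spiked with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. With buffers unchanged, compare pellet, solids and both, measuring every spike in the intracellular and extracellular fractions. Compare native 16S yields and profiles too, because fresh spikes probably wash off more easily. Adopt cell-only lysis if it outyields the combination without losing groups you need.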